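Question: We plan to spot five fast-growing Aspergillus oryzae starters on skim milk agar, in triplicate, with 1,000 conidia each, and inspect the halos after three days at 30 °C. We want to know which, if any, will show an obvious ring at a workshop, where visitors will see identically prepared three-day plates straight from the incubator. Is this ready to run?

Best answer: A ring around an expanding source can understate its output, since the source covers some of what it has changed. A. oryzae may hide its whole halo this way. To compare secretion, you would follow the three warm days with seven at 4 °C, stopping the colony while its protease works on.

Overgrowth may well occur on your plates, but it misleads only when ring size is taken to represent enzyme output. You are asking what visitors will see under exactly these conditions, and a starter that buries its ring is correctly rejected for that purpose. Run it as written, and choose the clearest ring on day 3.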